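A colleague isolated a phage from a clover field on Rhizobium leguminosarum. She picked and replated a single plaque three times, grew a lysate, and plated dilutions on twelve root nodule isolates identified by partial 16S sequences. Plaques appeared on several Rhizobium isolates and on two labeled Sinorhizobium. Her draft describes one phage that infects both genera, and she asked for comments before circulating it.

The plating is sound, but it describes the lysate. Three rounds of picking can leave two unrelated phages together, and the stock then plaques on every strain that either infects. One phage for each genus would give these same plates. How often this happens is not well established, so she should check the very stock she assayed.

First, she should sequence it, assemble the reads de novo and inspect every well-covered contig. A second phage genome is the main thing to look for. Reads spanning suspicious regions help exclude misassembly, while mixed bases can reveal close relatives collapsed into one contig.

Second, she should measure capsids and tails on many intact particles by electron microscopy, looking for size groups before averaging. She must measure whole tails, because contracted sheaths can make one phage resemble two.

Third, if there are two genomes and two particle types, she should locate each tape measure gene. Its length roughly tracks tail length, so tail A / tail B should approximate gene A / gene B. The pairing is provisional and is useful only when the difference clearly exceeds measurement scatter. It cannot resolve similar tails or tailless phages.

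Fourth, she should identify plaques from every susceptible isolate by genome-specific PCR, using uninfected lawn as a control. This connects each host to a genome. If the stock is mixed, she can try separating its members on different hosts, then verify and retest each. Any lysogeny test would need repeating too, since a lytic companion could mask it.

Finally, she should confirm the host identities, because partial 16S sequences can match several genera.

One genome, one particle type and matching plaques across confirmed hosts would support her claim, although rare contaminants could escape detection. Meanwhile, the draft should say that the plaque-purified lysate formed plaques on these isolates and that its purity was not independently confirmed.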